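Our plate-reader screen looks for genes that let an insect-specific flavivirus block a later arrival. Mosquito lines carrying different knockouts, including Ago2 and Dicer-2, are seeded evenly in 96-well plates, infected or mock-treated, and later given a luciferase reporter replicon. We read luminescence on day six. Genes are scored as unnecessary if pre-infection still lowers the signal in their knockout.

Establish that a knockout stays healthy before scoring it. Luciferase production needs functioning cells, and losing RNAi can turn the first infection destructive.

1. Prepare a companion plate with mock and first-virus-only wells for every line. Even seeding and normal reporter-only signals cannot reveal harm from pre-infection.
2. Image that plate through day six and run MTT on day six, because injury may take several days to appear.
3. Calculate 100 × infected MTT signal / mock signal for each line. This captures changes in both cell number and metabolism.
4. Display log10(reporter-only luminescence / pre-infected luminescence) beside viability, and flag readings near background, where differences disappear.
5. Mark knockouts with poorer viability than the parent as unresolved. Their dim wells could conceal a total loss of the normal block. Dividing luminescence by viability is no remedy, since the two need not fall proportionally.
6. Score comparably healthy lines normally. Evidence for this problem comes from few viruses, so repeat the health check whenever the first virus changes.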